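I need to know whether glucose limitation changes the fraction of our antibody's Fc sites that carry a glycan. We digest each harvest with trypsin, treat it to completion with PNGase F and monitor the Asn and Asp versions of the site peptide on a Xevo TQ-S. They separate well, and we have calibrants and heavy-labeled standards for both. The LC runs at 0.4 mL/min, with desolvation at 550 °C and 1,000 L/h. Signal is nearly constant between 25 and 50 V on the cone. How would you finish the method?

You can finish this as a conventional peptide assay. Strong heating and gas flow deserve special attention when intact glycopeptides enter the source, because they can shed sugars and appear as smaller glycoforms regardless of cone voltage. Here, PNGase F has removed the glycans before injection. Neither analyte has a sugar to lose, and the information about occupancy is already fixed in the Asn or Asp residue.

1. Keep the temperature and gas flow if they give a stable spray at your LC flow. Put the cone near the middle of its plateau, around 35 to 40 V.

2. Choose a quantifier and a qualifier transition for each peptide, and optimize collision energy for signal.

3. Confirm both retention times with the standards. The peptides differ by only about 1 Da, so preserve their separation to keep the Asn peptide's isotope signal out of the Asp result.

4. Add fixed amounts of both heavy standards to samples and calibrants. Build a separate curve of light-to-heavy area ratio against concentration for each peptide.

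5. Carry a matched aliquot of every digest through the incubation without PNGase F. Any Asp peptide in it represents unoccupied sites that deamidated spontaneously.

6. Calculate occupancy as (Asp in the treated aliquot − Asp in the untreated aliquot)/(Asp + Asn in the treated aliquot), using molar concentrations throughout.

7. Inject the harvests in random order, along with blanks and known mixtures of the two peptides. Check that the Asn peptide, usually the minor one, is above its quantification limit.

8. Compare occupancy between glucose-limited and control cultures, treating each independent culture as one replicate, and give the difference with its confidence interval.

Once the known mixtures meet your accuracy and precision limits, the method is ready to use with its present source conditions.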